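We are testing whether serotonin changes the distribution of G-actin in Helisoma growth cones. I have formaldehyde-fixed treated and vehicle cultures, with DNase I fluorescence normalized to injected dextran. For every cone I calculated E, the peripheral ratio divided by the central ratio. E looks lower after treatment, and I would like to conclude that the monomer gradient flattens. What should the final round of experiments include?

Add live-extracted sisters for both serotonin and vehicle. Your probe detects mitochondria and filament pointed ends as well as monomer, so rearranging either could shift E.

1. Allow about a dozen cones per preparation and condition, and replicate across cultures.
2. Before fixing the sisters, remove soluble actin for 3–5 minutes with 1% Triton X-100 in 100 mM PIPES (pH 6.9), 5 mM MgCl2, 5 mM EGTA, 4% PEG 35,000, 10 µM phalloidin, and 10 µM taxol. Match your medium's osmolarity, and wash once afterward.
3. Apply 5 µg/mL DNase I to all groups, hold imaging settings constant, and remove background.
4. Obtain each region's f by dividing mean extracted intensity by mean fixed-first intensity, using only the DNase I channel.
5. Compare conditions using both E and E × (1 − f_periphery)/(1 − f_center), bootstrapping both preparations.

Central mitochondria probably make plain E too low, although this needs checking in your species. The adjustment is unvalidated and assumes that all monomer leaves while other sites survive, so show f and the unadjusted values too.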